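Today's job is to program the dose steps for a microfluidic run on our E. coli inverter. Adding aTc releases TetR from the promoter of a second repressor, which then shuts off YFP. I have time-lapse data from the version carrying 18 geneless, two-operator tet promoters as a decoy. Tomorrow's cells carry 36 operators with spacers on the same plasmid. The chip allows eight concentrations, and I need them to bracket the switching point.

I can't just reuse the old steps on the grounds that both arrays total 36. Bare operators tie up TetR better than promoter-embedded ones, even without downstream genes. More of the second repressor should leak out, so YFP should switch off at less aTc and may start dimmer. I can't calculate how far the curve will move. Tonight I'll run a broad titration of both strains and the empty backbone, reaching well below our old doses. Then I'll give one channel zero aTc and spread seven around the new midpoint. If the curve is flat, I need fewer operators.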